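To learn what ends a sugar chain, chemists add an enzyme that removes one particular sugar and see whether the chain changes. But some zebrafish egg chains end in galactose attached to another galactose, and a standard galactose-removing enzyme leaves them untouched. The sugar gets scored as missing, while ordinary controls work perfectly.

So a test proven on one form can be blind to another. Keep that in mind for this experiment.

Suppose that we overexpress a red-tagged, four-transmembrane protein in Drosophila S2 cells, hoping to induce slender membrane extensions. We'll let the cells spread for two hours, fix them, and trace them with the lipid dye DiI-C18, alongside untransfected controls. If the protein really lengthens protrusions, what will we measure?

Our dye, like that enzyme, is being trusted on an unfamiliar form. Normal protrusions are the ordinary chains, and induced ones may be the capped chains. If so, we'll measure too little lengthening. The chemistry differs, and in fly cells this is only a suspicion. But DiI can underfill the tubules made by another such protein, M6a, lowering both counts and lengths.

So trace the tag itself, against controls carrying that tag on a non-tubulating membrane protein. Or try NBD-C6-sphingomyelin, which reaches M6a tubule tips better. Test any dye by tracing the same cells with it and with a spectrally separate tag. And because fixing can destroy protrusions, compare tag counts and lengths live and fixed in both groups. If either goes down, work live.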